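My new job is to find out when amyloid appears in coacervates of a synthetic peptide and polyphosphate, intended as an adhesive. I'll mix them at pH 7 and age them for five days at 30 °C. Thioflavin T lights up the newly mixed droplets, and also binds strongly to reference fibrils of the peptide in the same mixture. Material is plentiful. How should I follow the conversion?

A fibril that ignores the dye would be the obvious worry, but the reference fibrils stain well. I'm more interested in the fact that my starting material already gives the signal I associate with the product. When both ends of a process test positive, inspection may not tell me where I am between them.

If I score glowing droplets, I'll call conversion at mixing. If I wait for brighter or misshapen ones, I might never call it. Condensates of at least one prion-like protein stay round and look no brighter while the sample makes amyloid. Nobody knows why, so for a peptide coacervate this is only a suspicion. Comparing images with a whole-sample curve should settle it.

I'll base the timing on that curve: sealed plate, 15 µM dye, readings every 15 minutes from mixing, and gain set so that reference fibrils don't saturate the detector. I'll subtract a blank of dye and polyphosphate. For each independent preparation that rises clearly above drift, I'll take the time at which fluorescence is halfway between the fresh value and the plateau. Then I'll compare fresh and aged samples by negative-stain electron microscopy. A sustained rise with new, unbranched fibrils will count as conversion even if the droplets never brighten.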